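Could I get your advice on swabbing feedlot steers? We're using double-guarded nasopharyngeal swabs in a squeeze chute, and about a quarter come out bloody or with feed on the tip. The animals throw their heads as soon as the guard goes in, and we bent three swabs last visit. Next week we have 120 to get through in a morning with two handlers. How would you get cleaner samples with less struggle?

Restrain the head before the swab goes in, and aim lower. Head movement probably explains much of the trouble, but blood and bent swabs also suggest you're hitting the turbinates instead of following the floor of the nose.

A head restraint or neck extender bars on the chute would help most, so borrow them if you can. Otherwise, use a rope halter snubbed short with a quick release, keeping the noseband up on the bone so the steer can breathe. Have one handler work the chute and head while the other samples, standing to the side, clear of the head's swing.

- Wipe the nostril with a fresh paper towel, since most feed is picked up at the entrance. Sampling before the morning feed helps too.
- Mark the distance from nostril to inner corner of the eye on the guard as your depth guide.
- Direct the guard down and toward the septum with your thumb. Pause for the first head toss, then slide it along the floor, resting your hand on the muzzle so you move with him.
- If you meet firm resistance early, back off and aim lower, without forcing it.
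- Stop a few centimetres short of your mark, advance the inner sleeve and swab, and rotate for about five seconds. Retract fully before withdrawing, because feed on the tip often means it came out exposed.

For a steer that keeps fighting, cover his eyes with a towel and try the other nostril once, then let him go. Skip nose tongs, which get in the way and make cattle harder to handle next time. Repeat swabs with feed on them, but keep and flag lightly bloodstained ones, which are usually fine for culture or PCR.

At two to three minutes each, 120 steers will take four to six hours, so find a third person to bring cattle up or book a second morning. Prelabel the tubes and pack about 25 spare swabs.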